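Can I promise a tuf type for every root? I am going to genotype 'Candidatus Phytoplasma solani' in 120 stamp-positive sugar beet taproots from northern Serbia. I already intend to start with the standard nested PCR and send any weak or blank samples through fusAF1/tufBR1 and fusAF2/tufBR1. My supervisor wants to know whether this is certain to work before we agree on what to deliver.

**Best answer:** You can count on it for nearly all of them, but don't promise every one. In your region's sugar beets, Tuf1f/Tuf1r followed by fTufAy/rTufAy produces a usable band from only a little over half of infected taproots. Your follow-up, with fusAF1/tufBR1 first and fusAF2/tufBR1 second, picks up roughly nine tenths of the remainder. For planning, think of about 55 reruns and around half a dozen roots still untyped, allowing for some variation between laboratories.

Those last few tend to fail vmp1 too. Deliver them as partial genotypes, and verify any novel stamp sequence for which you have no other locus. How much of the recovery is due to the primers and how much to having another go remains unproven, but that does not change what you should do.

For the typing itself, use one HpaII digest and one TaiI digest per product, with tuf-a, tuf-b and tuf-d references on an 8% polyacrylamide gel. Keep your plan, and commit to tuf types for nearly all roots, with the rest listed individually.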